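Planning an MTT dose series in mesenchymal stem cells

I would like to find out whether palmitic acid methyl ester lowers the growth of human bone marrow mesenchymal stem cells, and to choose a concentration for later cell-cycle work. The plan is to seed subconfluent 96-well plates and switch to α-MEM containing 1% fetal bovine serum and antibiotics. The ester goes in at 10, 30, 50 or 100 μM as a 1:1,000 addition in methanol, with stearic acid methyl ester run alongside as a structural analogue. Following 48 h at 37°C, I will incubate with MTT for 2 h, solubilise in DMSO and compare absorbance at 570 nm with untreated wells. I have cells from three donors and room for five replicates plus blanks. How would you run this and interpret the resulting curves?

Your dilution gives 0.1% methanol, roughly 25 mM. That is far more than the ester, but cultured cells generally need around 1% or more to suffer, so solvent inhibition is unlikely. Matched vehicle wells will confirm this.

Delivery deserves more attention. Medium with 1% serum contains roughly 4 μM albumin, enough to carry perhaps 10–20 μM lipid, so higher doses will be partly dispersed droplets. Cells can still take these up, but a plateau could reflect delivery, and the less soluble stearate ester could look inactive for that reason.

Low serum also slows growth. If controls double roughly once in 48 hours, complete arrest would only halve the signal.

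I would run the series as planned, adding 0.1% methanol controls and a time-zero plate. Warm the 10–100 mM stocks until clear, mix into warm medium and inspect for crystals. Subtract blanks and plot each donor as a percentage of vehicle against nominal concentration. A decline towards the starting signal suggests slowed growth, while a fall below it suggests death or reduced metabolism. For cell-cycle work, choose the lowest dose that clearly inhibits all three donors while staying above time zero, and confirm it with viable cell counts.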